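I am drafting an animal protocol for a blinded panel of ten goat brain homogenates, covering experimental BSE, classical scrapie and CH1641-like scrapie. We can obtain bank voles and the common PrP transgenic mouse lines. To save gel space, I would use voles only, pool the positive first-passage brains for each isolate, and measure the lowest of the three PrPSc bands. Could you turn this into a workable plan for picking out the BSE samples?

Change the hosts and keep the brains separate. Experimental goat BSE gives 21K in a substantial share of Bv109M voles, so it can pass for scrapie, and pooling would obscure which animals had which type. Moving the same band rule to mice can also fail. BSE gives 21K in a minority of tgShpIX mice, and classical scrapie frequently gives 19K in VRQ and bovine PrP mice.

The main evidence should be relative transmission in ovine ARQ, ovine VRQ and bovine PrP mice.

First, set up the calculation. Assign each line's mean survival a score of 1.00 if below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 or 0.17 for 600 and over. Multiply this by the fraction positive to get efficiency.

Second, apply it to the BSE and scrapie reference records you already hold. Repeat with every mean shifted by its standard error, since a small change can cross a score boundary. Go ahead only if BSE remains far lower in VRQ mice and no scrapie comes close to that gap.

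Third, inoculate all three lines intracerebrally with the same homogenate of each isolate. Either tgShpIX or tg501 will serve for ARQ, with tg338 for VRQ and tg110 for bovine PrP.

Fourth, flag isolates whose VRQ efficiency is about 0.5 or more below both others. Suppose that ARQ scored 0.67, bovine PrP 0.83 and VRQ 0.17. The gaps of 0.50 and 0.66 would point to BSE. Scrapie can sit one score step below both, or far below ARQ alone, so flag neither pattern.

Fifth, give each positive brain its own lane. In tg110, BSE is mostly diglycosylated, whereas 19K from scrapie is much less glycosylated.

Finally, mark isolates inconclusive if the evidence conflicts or transmission is poor everywhere. Name BSE where the gap and glycosylation agree, even with some 21K brains, and clear a sample only when both profile and blots indicate scrapie.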